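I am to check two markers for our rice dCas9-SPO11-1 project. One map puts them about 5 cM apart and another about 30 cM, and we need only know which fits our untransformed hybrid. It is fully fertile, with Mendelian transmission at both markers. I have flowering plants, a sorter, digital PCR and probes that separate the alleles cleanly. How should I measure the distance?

Distorted transmission would be the first worry in a rice hybrid, but these markers segregate normally.

Pollen typing is quickest, though it counts events that the assay can also fabricate. That misleads when real events are as scarce as errors. Across our short target intervals, a few false recombinants per thousand can match the signal, hence the mixed parental pollen in those runs. That work also needs a genomic fusion checked by null rescue, since cDNA versions can fail and labs' results vary.

Here there is no transgene, and I'm distinguishing roughly 50 recombinants per thousand from well over 200. False calls will occur, but a few per thousand cannot turn one answer into the other.

I'll sort the hybrid's pollen nuclei, load 1,000–2,000 per well, and genotype about a thousand in all. Then I'll divide recombinants by genotyped nuclei and choose the map from the uncorrected fraction.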